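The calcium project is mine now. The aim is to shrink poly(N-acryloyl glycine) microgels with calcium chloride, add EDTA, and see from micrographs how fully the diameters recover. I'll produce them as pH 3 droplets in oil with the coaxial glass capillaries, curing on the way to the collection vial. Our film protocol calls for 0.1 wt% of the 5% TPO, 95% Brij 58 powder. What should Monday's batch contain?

Incomplete recovery might be a small difference in diameter, so I need a narrow starting population. That rules out the film protocol's loading, which would leave me with a standard deviation more than half the mean. My guess is that the Brij spoils the dripping, but I needn't settle that to fix it.

I want 0.001 wt% powder and 25 wt% monomer. For 2 g of feed, that's 0.5 g of monomer and just 20 µg of powder, so I'll add 20 µL of a fresh 1 mg/mL dispersion. With the feed at 60 µL/h and oil at 2800 µL/h, the spread should be about 5% of the mean.

It looks like very little initiator, yet some 20 minutes under the lamp takes conversion beyond 90%. I'll still look for debris before adding calcium, because disintegrating gels would confuse the recovery measurement. If I slow the oil for more exposure, I must watch for fusion, which happens at 10 wt% monomer.

Monday's batch gets 0.001 wt%, with a longer cure as my first fallback.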